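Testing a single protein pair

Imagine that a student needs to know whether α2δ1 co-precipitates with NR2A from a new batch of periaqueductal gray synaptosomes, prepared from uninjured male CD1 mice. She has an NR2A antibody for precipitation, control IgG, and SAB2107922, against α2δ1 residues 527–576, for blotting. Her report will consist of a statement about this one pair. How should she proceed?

An antibody should be judged against the question it has to answer. In this tissue, the 527–576 antibody misleads when subunits are compared, because it largely fails to show the α2δ1 in NR1 and NR2B precipitates. Claims of selectivity therefore call for an antibody to the α2 N terminus. This student, however, is asking only about NR2A, and her antibody detects that pool adequately. She can use the reagents she has.

She first solubilizes the membranes. About 800 µg of synaptosomal protein goes into 2 mL of 50 mM Tris-HCl (pH 7.5), 50 mM NaCl and 1% NP-40, supplemented with protease and phosphatase inhibitors. Two sonications of 10 seconds each are followed by overnight solubilization, with the sample at 4 °C throughout. The mild detergent releases membrane proteins while preserving many of their associations.

After reserving a little extract as input, she incubates equal portions with the NR2A antibody and control IgG, captures the complexes on beads, and washes them. The IgG sample shows how much protein is carried along nonspecifically.

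She then heats the beads in reducing 2× Laemmli buffer at 100 °C for 10 minutes, resolves the eluates on a 12% gel, and transfers them to 0.2 µm PVDF. The blocked membrane is probed with SAB2107922. Reduction parts the two chains of α2δ1, so the relevant band is α2, at roughly 150 kDa.

If that band is clearly stronger in the NR2A lane than in the IgG lane, she reports that α2δ1 co-precipitates with NR2A.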